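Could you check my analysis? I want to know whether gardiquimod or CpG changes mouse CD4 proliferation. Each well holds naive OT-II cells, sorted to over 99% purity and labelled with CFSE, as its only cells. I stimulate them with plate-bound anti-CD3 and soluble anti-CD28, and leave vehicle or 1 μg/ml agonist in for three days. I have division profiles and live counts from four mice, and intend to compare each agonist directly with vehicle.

Your direct comparison is appropriate. These agonists become hard to compare when GM-CSF dendritic cells share the well, because those cells release nitric oxide and prostaglandin E2, and both pathways must be blocked to uncover stimulation. Your wells contain only sorted T cells, so that source of suppression is absent and inhibitor arms are unnecessary.

Gate live singlets, calculate the division index, and average technical replicates. Divide each agonist's value by the same mouse's vehicle value. Report those ratios with confidence intervals and live counts, treating each mouse as one replicate.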